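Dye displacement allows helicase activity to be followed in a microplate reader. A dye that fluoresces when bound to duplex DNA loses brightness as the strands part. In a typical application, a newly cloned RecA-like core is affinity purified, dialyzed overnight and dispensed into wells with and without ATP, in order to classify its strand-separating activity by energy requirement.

Customarily, activity in ATP-free wells is assigned to contamination or ATP-independent melting, but that judgment comes too early. The thioredoxin-tagged Wildcat Gp80 core unwinds unaided in vitro after overnight dialysis and needs ATP after longer dialysis. Nucleotide carryover is a plausible, unconfirmed cause. For another core active without ATP, redialyze half and refrigerate half at the same temperature, taking an A260/A280 shift from about 1 to 0.6 as a loose guide. Compare equal concentrations with and without 4 mM ATP, confirming strand release on gels. If only redialyzed protein requires ATP, use it for the plates.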